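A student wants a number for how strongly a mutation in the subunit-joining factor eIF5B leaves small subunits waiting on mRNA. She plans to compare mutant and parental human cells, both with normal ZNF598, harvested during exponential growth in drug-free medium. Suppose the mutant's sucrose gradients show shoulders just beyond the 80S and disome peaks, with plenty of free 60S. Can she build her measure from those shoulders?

She can. The difficulty with halfmers arises when they are taken as proof of ZNF598 activity, since in anisomycin-treated human cells they can survive its loss. These cells grow without drug, and unpaired 40S subunits are exactly what she wants to measure.

The measure follows from the order of initiation. A 40S subunit binds mRNA, reaches the start codon and waits for a 60S. For a given arrival rate, a longer wait means that more mRNAs carry an unpaired 40S at the moment of lysis.

An mRNA with n complete ribosomes sediments in a main peak of area Pₙ. With an additional 40S, it travels slightly farther, into a shoulder of area Hₙ. Both areas scale with the amount loaded, so loading cancels in

Rₙ = Hₙ/(Hₙ + Pₙ).

The disome is a convenient choice, because the 80S peak also contains vacant ribosomes. The ratio is an index of unpaired subunits and does not give a joining rate.

She should calculate R₂ with fixed boundaries in replicate gradients, and read a reproducible increase, with ample free 60S, as support for impaired joining.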